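A psychologist naturally assumes that volunteers asked to drop a strategy will drop it. But people who have learned to aim around a cursor's distortion probably keep doing so slightly, inflating what gets recorded as automatic learning.

A plant biologist similarly trusts that withholding an inducer silences an engineered hormone gene. Yet background expression can already make cells proliferate, so induction appears to achieve nothing. Each has taken a low setting for zero, and the measurement is sensitive to the difference.

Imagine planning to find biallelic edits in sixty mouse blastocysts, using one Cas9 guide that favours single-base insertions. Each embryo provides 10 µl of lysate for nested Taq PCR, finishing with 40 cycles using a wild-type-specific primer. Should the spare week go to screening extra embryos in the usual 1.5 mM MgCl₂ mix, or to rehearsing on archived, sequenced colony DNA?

The insertion is expected to silence the primer, as the instruction should silence aiming and the missing inducer the gene. Whatever priming remains gets copied exponentially, so biallelic embryos may register as retaining wild type. Extra embryos would only repeat the undercount.

Rehearse, because standard magnesium can let small indels amplify, and experience is uneven across laboratories. Challenge wild type and one-base mutants with both hotter annealing and a 0.75–1.5 mM MgCl₂ series. Heat can be enough at 16–30 cycles, while a narrow range near 0.8–1.0 mM can hold through 40–45. Pick a setting that consistently amplifies wild type alone, and verify it with blastocyst-sized inputs.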